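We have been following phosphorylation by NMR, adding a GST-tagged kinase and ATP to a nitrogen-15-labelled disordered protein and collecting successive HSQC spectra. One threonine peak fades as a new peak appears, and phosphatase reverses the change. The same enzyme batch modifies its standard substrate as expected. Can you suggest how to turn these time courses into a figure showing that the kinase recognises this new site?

Build the figure around a comparison of enzyme forms. Your spectra show which residue is modified, but they cannot show whether the kinase would choose it without GST attached. A fusion preparation can have extra specificity even when its standard reaction looks perfect, and adding a kinase-dead sample would not resolve that.

Take one lot of enzyme and release the tag from half, separating out the GST and protease. Carry the remainder through the same handling without protease, and verify both by stained gel. Include a His-tagged construct as well. Record time courses for each form on both substrates, holding molar concentrations, temperature and acquisition settings constant. Choose an enzyme level at which initial rate scales with dose.

Then plot the initial rate at the new threonine divided by that on the standard substrate. Comparable values, plus no reaction with dead kinase, justify claiming direct recognition in vitro. If the new peak alone fails to appear after cleavage, describe it as requiring the tagged preparation under these conditions, remembering that NMR can miss low occupancy. If both reactions stop, troubleshoot the cleaved enzyme.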